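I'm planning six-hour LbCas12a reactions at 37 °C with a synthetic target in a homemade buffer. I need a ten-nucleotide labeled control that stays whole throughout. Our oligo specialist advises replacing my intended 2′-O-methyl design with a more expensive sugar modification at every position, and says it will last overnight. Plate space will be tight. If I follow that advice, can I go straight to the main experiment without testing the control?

Take the advice, provided the modification is locked nucleic acid (LNA), but do test it once.

In vitro, activated LbCas12a goes on cutting short strands made wholly with 2′-O-methyl or phosphorothioate chemistry. An all-LNA strand shows no detectable cleavage for hours by fluorescence, or overnight on a gel. The reason for that advantage is unsettled. Still, different labs get different results with these modifications, and your sequence and buffer are your own.

Order all ten positions as LNA. Leaving some as DNA to save money would give you slower or repositioned cutting, which won't do for six hours.

The day before your experiment, set up four conditions: the LNA control with target, the same without target, and a plain DNA reporter with and without target. Use your homemade buffer and working enzyme concentration, and read for eight hours. This takes no space on your main plate.

The DNA must brighten with target, proving that the enzyme was active. If it does and the two LNA traces stay together at baseline, start the main experiment.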